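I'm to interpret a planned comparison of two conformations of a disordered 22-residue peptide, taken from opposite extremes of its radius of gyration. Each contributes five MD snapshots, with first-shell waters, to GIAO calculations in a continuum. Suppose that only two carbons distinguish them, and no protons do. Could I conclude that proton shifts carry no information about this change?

A referee would ask whether the conformations are simply too alike, but they come from opposite ends of the ensemble.

What bothers me is that a null result depends on the noise, and this procedure manufactures some. Whenever a handful of samples each lock in a disturbance that nature averages away, groups overlap more than they should. Here the locked-in disturbance is hydration, which jostles proton shifts especially. I could be mistaking sensitivity to water for indifference to conformation, and dropping useful measurements.

I couldn't draw that conclusion, then, nor a rule favouring carbons, since atom type doesn't reliably identify reporters. Explicit waters can remove most discrimination at five snapshots, although labs differ on this and I must check. I'll recalculate the same geometries in water-free COSMO, accepting worse absolute amide values, and tabulate each mean difference beside its standard deviations. I'll also run SPARTA+ and UCBShift-X, which can resolve states at least as well as DFT. Only where the differences stay small will I describe a proton as insensitive in these calculations.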